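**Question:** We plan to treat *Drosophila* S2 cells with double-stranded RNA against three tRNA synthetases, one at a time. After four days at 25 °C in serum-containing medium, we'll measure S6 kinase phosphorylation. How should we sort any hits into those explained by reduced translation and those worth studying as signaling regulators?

**Best answer:** Your sorting depends on a flux, so be wary of any assay that merely takes a census. Offsetting gains and losses are invisible to it. Tick researchers meet this when attached larval counts stay level although fed larvae are leaving, because late feeders fill the gaps.

Your census would be a blot of some short-lived protein, whose slower destruction could mask slower manufacture. You might then promote an ordinary translation defect to a signaling discovery. In human cancer cells, sustained synthetase knockdown can remove roughly 70% of synthesis without disturbing short-lived REDD1 or phospho-eIF2α. The evidence is narrow and the cause unknown, so in fly cells this is only a suspicion.

Settle it by labeling each of the three knockdowns on day four. Start with two hours of [³⁵S]methionine/cysteine, and count acid-precipitable label per cell, including irrelevant RNA and cycloheximide-blocked controls. For any target that lowers synthesis, titrate cycloheximide to a comparable deficit over all four days, renewing it daily. Test whether that reproduces the change in phosphorylated over total kinase, and confirm with a mechanistically different inhibitor.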